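How can a yeast regain wall chitin and still score as having regained none? Restoration is detected by the dye calcofluor, which inhibits chitin-rich cells. On rich medium, a dose that exposes strong restoration can miss partial restoration. Buffered synthetic medium reveals it, possibly because cells make more chitin there. A test suited to strong cases can thus turn "less" into "none".

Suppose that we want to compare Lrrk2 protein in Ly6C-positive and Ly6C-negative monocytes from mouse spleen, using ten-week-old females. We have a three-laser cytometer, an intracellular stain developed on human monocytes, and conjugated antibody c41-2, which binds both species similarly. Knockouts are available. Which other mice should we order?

Here too a test established on one target will judge another, and anything below its threshold will look empty. Human monocytes correspond to the strongly restored yeast, and mouse cells probably to the partial case, since cultured mouse macrophages hold about one-fifth as much LRRK2 as human ones. Both wild-type subsets could overlap the knockouts, concealing any difference between them.

Changing clones may not help, because the likely shortage is of protein. As with the yeast, increase what is being detected, though here that takes a different animal. Order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages reach roughly human levels. Include knockouts in every run, and a few nontransgenic littermates to test native detection. Choose the antibody concentration that best separates transgenic from knockout CD11b-positive cells. For each subset, subtract the matching knockout median from the transgenic median, and report the comparison as one made under overexpression.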